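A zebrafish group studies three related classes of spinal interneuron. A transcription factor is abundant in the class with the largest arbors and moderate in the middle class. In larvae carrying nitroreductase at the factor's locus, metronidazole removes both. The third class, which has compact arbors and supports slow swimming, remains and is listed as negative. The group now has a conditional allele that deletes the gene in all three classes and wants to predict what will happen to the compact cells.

Start with how a cell gets onto the negative list. Let x be the activity of the locus. Drug damage rises with x, and the cell dies when x exceeds a threshold T, set partly by dose and exposure. Survival therefore suggests only that x < T.

Now let arbor size be f(x), an increasing function. Deletion changes it by f(0) − f(x). Predicting no change requires either that x is zero or that f is flat at low expression. Ablation establishes neither, because the amount of enzyme needed to kill says nothing about the amount of factor needed to grow an arbor. The procedure follows from this gap.

1. Measure x directly. Label the compact cells independently in untreated controls, perform fluorescent in situ hybridization, and record each cell's mean intensity minus background. Check specificity in knockout tissue. If sensitive assays find nothing, expect no direct effect.

2. Rank the classes by expression and find traits that follow that order. If the compact cells express the gene, predict that their arbors will shrink along with the others. Their normal size is f(x), so they still have room to fall to f(0).

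3. Compare genotypes at matched spinal segments, checking whether changes are greatest where normal expression is highest. Confirm identity by markers and axon course, since size itself may shift.

4. Predict poorer slow swimming, and measure its quality, such as bout regularity. Scoring only whether larvae swim would hide a partial deficit behind another threshold.

5. Count cells, because losing the larger ones could also lower the mean.

This argument gives a direction for graded traits only. Its experimental support is narrow, so estimate magnitude in a pilot. Since all three classes lose the gene, attributing an effect to loss within the compact cells requires deletion restricted to them.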